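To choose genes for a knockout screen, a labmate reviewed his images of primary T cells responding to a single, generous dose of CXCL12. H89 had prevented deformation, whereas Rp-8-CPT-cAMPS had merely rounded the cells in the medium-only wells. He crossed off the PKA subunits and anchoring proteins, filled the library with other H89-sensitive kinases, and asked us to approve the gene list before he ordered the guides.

The rounding in the medium-only wells is the detail that should delay this order. It suggests that the antagonist works until stimulation raises its competitor, cAMP. If so, the library omits the very genes he wants to find. Such a rise is plausible despite Gi coupling, because CXCL12 triggers one in CEM T cells, partly through calcium. Primary cells are less well characterized, so he must check.

He should first repeat the assay at one-third to one-quarter of the CXCL12 dose, with unchanged antagonist and a clear vehicle response. Each condition needs its own medium-only baseline, so that he can compare stimulus-induced changes in roundness. He should then check with biosensors that cAMP and PKA activity rise before deformation, and test cell-permeant Ht31 (20 µM, one hour) against its inactive control at the original dose.

If all three checks implicate PKA, its subunits and anchors belong at the top of the library. Dropping them is justified if deformation continues while PKA is measurably suppressed. Until he knows, they should stay in.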